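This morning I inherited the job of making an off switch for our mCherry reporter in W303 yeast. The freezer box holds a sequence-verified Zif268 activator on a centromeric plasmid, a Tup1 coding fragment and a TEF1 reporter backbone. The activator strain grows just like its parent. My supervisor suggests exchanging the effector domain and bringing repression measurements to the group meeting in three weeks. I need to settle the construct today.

The activator's good health tells me little about a repressor. Zif268's short site occurs all over the genome, and bringing Tup1 to those places probably silences essential genes. I could wait over a week and have nothing to pick, even at moderate expression. I will build TetR–Tup1 instead, with an SV40 nuclear localisation signal in the linker, and put four tet operators in the reporter promoter. With TetR's much longer operator, I expect repression and normal colonies. The growth evidence is only qualitative, so I will plate an empty-vector control too.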